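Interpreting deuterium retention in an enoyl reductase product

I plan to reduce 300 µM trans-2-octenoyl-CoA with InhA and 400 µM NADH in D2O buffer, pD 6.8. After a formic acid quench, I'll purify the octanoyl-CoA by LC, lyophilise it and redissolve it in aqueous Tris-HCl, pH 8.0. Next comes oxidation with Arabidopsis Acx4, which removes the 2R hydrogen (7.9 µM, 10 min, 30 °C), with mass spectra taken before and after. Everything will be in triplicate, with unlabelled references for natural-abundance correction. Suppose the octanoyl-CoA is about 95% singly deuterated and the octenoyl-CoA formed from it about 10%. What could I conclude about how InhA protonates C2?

With unlabelled NADH supplying the C3 hydride, the single deuterium should be the solvent-derived hydrogen at C2. If assigning it to the 2R position were wrong, a 2S deuterium would have had to disappear by some route that unlabelled references cannot reveal.

The obvious candidate is exchange catalysed by Acx4 in ordinary water. Enzymes of this family can exchange the C2 hydrogen, but they do so through the same base that abstracts it during oxidation. Exchange therefore affects the 2R position, whose hydrogen is lost anyway. Turning 95% labelling into 10% from the 2S position would require nearly complete exchange at the opposite face, or at the product's vinylic position, within ten minutes. That is implausible for this stereospecific enzyme. Uncatalysed thioester enolisation at pH 8 and 30 °C is far too slow, and the 95% labelling measured beforehand shows that the label survived the workup.

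An isotope effect could also skew the product if oxidation is incomplete, since molecules with deuterium at 2R react more slowly. This would enrich the early product in unlabelled and 2S-labelled molecules. It could make the residual 10% overstate the 2S fraction, but it could not make a predominantly 2S-labelled substrate give mostly unlabelled product.

The result would thus show that InhA delivers a solvent-derived proton to C2 with strong stereoselectivity, into the position corresponding to 2R in the deuterated product. Retention of 10 out of 95 implies roughly 90% labelling at that position. The remainder could reflect minor opposite-face protonation, a little label elsewhere or measurement background, so it does not establish that InhA is imperfectly stereospecific. The experiment would not identify whether the immediate donor is water or an exchangeable group such as a tyrosine hydroxyl, and assigning syn or anti addition would also require the stereochemistry at C3.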